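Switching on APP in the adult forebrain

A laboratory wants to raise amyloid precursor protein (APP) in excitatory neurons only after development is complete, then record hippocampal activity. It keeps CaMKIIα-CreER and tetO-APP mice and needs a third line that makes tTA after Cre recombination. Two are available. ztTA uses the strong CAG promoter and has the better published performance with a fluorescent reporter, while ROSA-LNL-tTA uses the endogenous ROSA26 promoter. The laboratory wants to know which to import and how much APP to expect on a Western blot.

Import ROSA-LNL-tTA, and expect total APP around two to three times the endogenous level. With ztTA, plan on no detectable transgene until your own blot shows otherwise.

Promoter strength misleads because expression requires a chain of events. CreER must excise the stop cassette, the converter must make tTA, and tTA must activate the responder. Failure anywhere can abolish expression, and success with a reporter does not test the chain you intend to use. Choose from the closest complete cross, and allow for zero in any untested combination.

Before expanding the colony, proceed as follows.

1. Breed about four mice for each of five groups: nontransgenic, responder only, converter plus responder, untreated heterozygous triples and tamoxifen-treated heterozygous triples.
2. At about eight weeks, give the treated group 180 mg/kg tamoxifen intraperitoneally on five consecutive days. Pilot tolerability first, because this regimen can kill mice, especially older ones. Harvest two weeks later.
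3. Probe cortex and hippocampus with human-specific 6E10, alongside a known positive lysate, to establish whether any transgene is present.
4. Measure total APP with Y188. Divide each APP/GAPDH ratio by the nontransgenic mean ratio, so that 1 means no added protein. Use standards spanning 0.5–4 times endogenous.
5. Assess leak in untreated triples, since a Cre reporter may leak where APP does not.
6. If expression is absent, check cassette excision and tTA transcripts, or change converters.

Two- to threefold expression may suit these recordings, although plaques within a year usually require five- to tenfold, depending on the mutations.

The evidence against ztTA is narrow, its cause is unknown, and a colony-specific defect remains possible. The ranking may differ with constitutive Cre or another responder, which the same pilot would reveal.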